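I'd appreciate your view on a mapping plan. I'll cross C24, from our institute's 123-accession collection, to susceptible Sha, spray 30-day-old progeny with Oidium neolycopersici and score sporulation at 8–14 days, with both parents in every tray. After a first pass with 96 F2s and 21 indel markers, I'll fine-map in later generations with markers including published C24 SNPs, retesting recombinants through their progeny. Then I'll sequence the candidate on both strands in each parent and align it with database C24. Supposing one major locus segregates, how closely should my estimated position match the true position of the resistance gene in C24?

Accuracy here depends on correct phenotypes and nearby crossovers. Having both parents in every tray exposes failed inoculations, and progeny testing corrects the misclassified recombinants that could otherwise shift the interval. One might wonder whether your collection's C24 matches the database line, but linkage follows the chromosomes of the plant you actually crossed. A mismatched stock would show up as failed published SNPs or sequence differences, without moving the locus.

Twenty-one markers give roughly 25 cM spacing across Arabidopsis, so 96 F2s should place a major locus within roughly 10 to 20 cM, or a few megabases. At an average of about 250 kb per cM, screening around a thousand further plants with sufficiently dense markers should narrow that to roughly 25 to 100 kb, though the interval will be wider near a centromere. Sequencing both parents then identifies the candidate variants.

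Your estimate should therefore match the true position closely, with the gene lying between your final flanking markers, probably within tens of kilobases of the interval's centre.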